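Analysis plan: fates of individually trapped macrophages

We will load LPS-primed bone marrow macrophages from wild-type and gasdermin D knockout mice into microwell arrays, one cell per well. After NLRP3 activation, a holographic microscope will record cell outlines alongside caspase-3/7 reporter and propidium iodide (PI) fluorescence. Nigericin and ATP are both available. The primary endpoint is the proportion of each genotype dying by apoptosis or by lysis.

Because classification uses outlines, we will stimulate with 5 mM ATP. Nigericin can swell knockouts despite active apoptotic caspases, probably osmotically, which would inflate the lytic fraction.

Pyroptotic cells also become reporter-positive, so we will calculate PI onset minus reporter onset for each cell. Shrinkage and fragmentation with a positive lag exceeding the wild-type spread will count as apoptosis, swelling with simultaneous onsets as primary lysis, and disagreements as ambiguous.

Since findings differ among laboratories, we will first compare both triggers in our arrays, checking outlines against caspase-3 and caspase-8 cleavage in parallel cultures.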